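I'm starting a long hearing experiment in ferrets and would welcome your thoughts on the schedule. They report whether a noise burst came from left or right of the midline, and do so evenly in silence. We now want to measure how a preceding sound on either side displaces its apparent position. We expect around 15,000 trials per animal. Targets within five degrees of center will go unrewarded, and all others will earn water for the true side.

What catches my eye is the targets just beyond five degrees. When the preceding sound carries them perceptually across the midline, honest reports lose water, mostly on one side. Over 15,000 trials, ferrets can learn to offset that, reducing your measured displacement. Making central rewards random or automatic wouldn't help.

Instead, estimate the subjective midline as you go. Intermix trials with no preceding sound and fit everything to Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c), where x denotes azimuth, Φ the cumulative Gaussian, λ lapses, S_c noise and D one overall side bias. P_c is each context's subjective midline, pinned to zero for silence.

Build informative priors from earlier listeners or sessions, wide enough for daily fluctuation. Use their means until every condition has played, then update with each response. Give water for choosing the target's side relative to the current P_c, without D, so side bias stays penalized.

I know of no validation in ferrets. Try simulated learners first, and remember that a preceding sound that directly attracts responses would violate the shared-bias assumption.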